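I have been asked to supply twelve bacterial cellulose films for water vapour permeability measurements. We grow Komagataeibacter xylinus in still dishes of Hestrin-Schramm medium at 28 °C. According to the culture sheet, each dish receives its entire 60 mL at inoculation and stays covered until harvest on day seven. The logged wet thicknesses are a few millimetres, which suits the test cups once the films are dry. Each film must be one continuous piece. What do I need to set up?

My first thought is whether a film could come out as several loose sheets. That happens when a floating pellicle is fed from above to keep it thickening. Even about 1 mm of medium a day can submerge it, and a fresh pellicle then forms at the new surface. For that kind of culture I would anchor the first pellicle in stainless steel mesh with roughly 1 mm openings, fixed at the starting liquid level.

These dishes get all their medium on day zero, though. Nothing is ever poured over the pellicle, so mesh would only add a peeling step and cost me some cellulose. Growth stalls after about a week, which is when I am harvesting anyway, and unfed culture gives the thin, dense film this job needs.

I will follow the culture sheet as written. I will inoculate twelve dishes plus a few spares, leave them undisturbed on a level shelf, and lift the films on day seven. Then I will wash them, dry them flat, check for pinholes and measure their thickness.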